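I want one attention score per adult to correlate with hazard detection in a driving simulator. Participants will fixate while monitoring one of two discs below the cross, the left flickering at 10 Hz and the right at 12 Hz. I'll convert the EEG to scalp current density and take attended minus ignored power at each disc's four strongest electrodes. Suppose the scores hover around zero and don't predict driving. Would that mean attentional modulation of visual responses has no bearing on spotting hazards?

With this display and measure, each flicker response peaks over the hemisphere opposite its disc, while the attention-related increase appears on the disc's own side. My score assumes that the two coincide. A flat correlation could therefore mean that I built my predictor from electrodes that miss most of the modulation. Ranking electrodes on both conditions combined would carry the same assumption.

So I need to locate the effect before I correlate anything. For each person and frequency, I'll map attended minus ignored evoked power and inter-trial coherence. I'll submit those maps to a two-tailed cluster-based permutation test over all electrodes, with 1,000 permutations, and view the differences beside both condition maps.

Then I'll compare the difference at the pooled peak with that at its mirror sites, including adjacent frequency bins. A reliably larger mirror difference, restricted to the flicker frequency and present in coherence too, would tell me that my original score understates attention.

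I'll keep the driving results out of all these choices, and build the score from the region where attention changes the response.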